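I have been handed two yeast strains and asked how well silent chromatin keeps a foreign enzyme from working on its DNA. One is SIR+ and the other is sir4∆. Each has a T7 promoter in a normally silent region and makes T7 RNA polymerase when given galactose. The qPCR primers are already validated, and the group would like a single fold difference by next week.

Above all, I must withhold galactose until the clock starts. Growing the cells in it throughout would be convenient, but silent chromatin gradually lets this polymerase through, and I could mistake a block of over a hundredfold for one of about twofold. I will use 2% raffinose, sample before induction, add galactose to 2%, and collect at 0.5, 1, 2, 4 and 8 hours. My number will be reporter/control in sir4∆ over that in SIR+, labeled with its time. Two hours should suit, if sir4∆ is high and SIR+ has barely moved.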